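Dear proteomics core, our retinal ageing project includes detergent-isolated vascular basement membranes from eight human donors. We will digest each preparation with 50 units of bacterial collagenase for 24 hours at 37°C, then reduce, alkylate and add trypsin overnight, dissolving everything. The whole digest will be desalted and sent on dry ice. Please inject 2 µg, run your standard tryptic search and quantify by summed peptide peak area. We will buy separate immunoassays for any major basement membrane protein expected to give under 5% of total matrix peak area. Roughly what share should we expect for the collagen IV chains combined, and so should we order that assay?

It helps to separate how much collagen IV is in the tissue from how much the search can recognize. Collagen IV is a main structural component of these membranes, plausibly 40 to 70% of their protein in adult donors. Peak area, however, is credited only to peptides that are identified.

Collagenase does more than dissolve the sample. It cuts the repeating triple-helical sequence into short pieces, many of which wash away during desalting. Those that remain usually lack tryptic ends and often carry hydroxylated residues, so a standard search will miss them. We should assume that most of the helix contributes nothing.

That does not make the whole protein invisible. Each chain ends in a globular region called NC1, about 230 residues out of 1,700, which resists collagenase. Reduction and alkylation open it up, and trypsin then releases ordinary, searchable peptides. A few of these are cross-linked, but most are usable. Suppose we start with 100 parts of matrix protein, 55 of them collagen IV. About eight parts remain visible as NC1, alongside 45 parts of other proteins, giving roughly 15%. Starting from 40 or 70 parts gives about 9 or 25%. The other proteins also lose signal through glycosylation and cross-linking, which tends to raise collagen's share.

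The added enzyme will take up some of the 2 µg injection, but its peptides do not belong in the matrix total, and abundant NC1 peptides should remain easy to detect. Detergent extraction leaves the cross-linked collagen network behind, and age-related cross-linking is less troublesome once the preparation has dissolved completely.

Expect the collagen IV chains together to give roughly 15 to 20% of matrix peak area, with 10 to 30% plausible. I am fairly confident that they will clear your 5% threshold, so do not order the immunoassay, and send the digests as planned. Report the figure as a share of signal, since it will understate collagen IV's share by mass.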